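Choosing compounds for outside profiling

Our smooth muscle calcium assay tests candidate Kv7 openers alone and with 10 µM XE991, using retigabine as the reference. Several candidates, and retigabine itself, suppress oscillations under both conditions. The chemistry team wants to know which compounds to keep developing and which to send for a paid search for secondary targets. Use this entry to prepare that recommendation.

1. Hold off rejecting these compounds. This XE991 dose leaves around half the current in Kv7.5-containing channels, and retigabine can drive it past baseline. You could discard a good opener for doing its job.

2. Profile the assay cells by qPCR, supported by staining, because well-blocked Kv7.4 allows very little rescue.

3. Measure the fraction of current remaining in XE991, since the decision rests mainly on this. Multiply it by each candidate's fold enhancement at the relevant voltage. Products approaching or exceeding one make on-target reversal plausible.

4. Confirm by clamping in vehicle (Iv), blocker (Ix) and blocker plus candidate (Ir). Recovery, (Ir − Ix)/(Iv − Ix), reaches one at full rescue. Include Kv7.4 as a sensitive control.

5. Keep candidates that restore current, repolarize cells and lose effect under deeper block. This supports Kv7 action, although it does not prove selectivity.

6. Prioritize outside profiling for those still active under verified, near-complete block, because another target is then likely.

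7. Recheck each new culture, as subunit composition varies and published findings are inconsistent.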